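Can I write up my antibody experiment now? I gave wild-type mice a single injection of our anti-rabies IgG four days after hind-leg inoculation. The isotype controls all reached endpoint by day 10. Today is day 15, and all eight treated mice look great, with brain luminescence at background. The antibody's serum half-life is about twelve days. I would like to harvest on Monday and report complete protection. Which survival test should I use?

Your mice are only eleven days past their single dose, and rebound can come at two to three weeks. Virus may still be replicating in the leg despite dark brain scans, so no test can establish protection yet. Even wild-type mice can die more than two months after infection.

Cancel Monday's harvest and follow them for months, imaging leg, spine and brain. Then compare survival and check survivors by quantitative RT-PCR. Earlier dosing usually works better, but labs get mixed results on timing and relapse, so test each dosing day yourself.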